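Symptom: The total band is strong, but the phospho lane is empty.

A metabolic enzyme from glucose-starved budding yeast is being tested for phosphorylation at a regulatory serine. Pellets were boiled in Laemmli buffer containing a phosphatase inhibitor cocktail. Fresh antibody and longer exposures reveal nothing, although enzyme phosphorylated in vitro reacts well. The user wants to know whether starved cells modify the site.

Possible cause: Some phospho signals do not survive heating cells in SDS, even when inhibitors are present and the protein is recovered. A purified control misses this because it skips extraction.

Action: Before enriching or reporting a negative, snap-freeze two pellets from the same starved culture. Boil one as usual. Lyse the other with glass beads in cold Triton buffer with phosphatase and protease inhibitors, using three one-minute pulses with cooling. Add Laemmli buffer to that lysate and boil just half for five minutes. Blot 50 µg per lane for phosphorylated and total enzyme.

Interpretation: If only the unheated lane has signal, omit boiling. If both bead lanes have it, another aspect of the original extraction is suspect. If none does, check recovery by adding phosphorylated enzyme before lysis, then consider enrichment. Confirm any band against a viable mutant lacking the serine.

Limits: The evidence is slight and does not establish that heat removes phosphate. Most phosphoserines tolerate a short boil, so switch only if your own blot favors it.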